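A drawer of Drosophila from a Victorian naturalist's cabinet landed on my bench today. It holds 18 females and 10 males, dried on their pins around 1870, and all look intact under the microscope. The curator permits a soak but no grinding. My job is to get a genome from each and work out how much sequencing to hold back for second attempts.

Which flies will need rescuing? My instinct says the little males, but a milligram of fly can be plenty even after 150 years. How well the DNA survived appears to count for more, and the bulkier females may have stayed moist and decayed longer. Saving the reserve for males would probably put it in the wrong place.

Expected weak libraries equal count times weak fraction, summed over sexes. Females at one third to one half give six to nine, and males at a precautionary tenth give one. I will hold back enough for seven to ten top-ups, nearly all for females.

Each fly gets two unshaken hours at 56°C in lysis buffer with proteinase K. Paired 50 bp reads will cover the short inserts. I will sequence lightly first and revise the budget from insert length, mapping and duplication. That also lets me check autosomal quality by sex in this drawer, since the pattern has limited support and labs disagree about it. Later top-ups go to genomes below 10× or 80% breadth that still have unread molecules.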